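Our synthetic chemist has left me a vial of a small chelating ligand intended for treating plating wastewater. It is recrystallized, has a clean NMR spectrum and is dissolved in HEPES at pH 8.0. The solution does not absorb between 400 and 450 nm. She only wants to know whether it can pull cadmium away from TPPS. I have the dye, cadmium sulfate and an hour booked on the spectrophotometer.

Do I need SDS? I would include 0.1% for a protein sample, since proteins can bind freed TPPS and red-shift it enough to conceal its release. This vial holds only a small ligand and buffer, so I can use the ordinary reagent.

I will let 2 µM TPPS and 6 µM cadmium sulfate form their complex in 50 mM HEPES–NaOH, pH 8.0, add ligand in excess over cadmium, and scan alongside a buffer-only addition. If 414 nm rises as 432 nm falls, I will tell her it removes the cadmium.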